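Overnight dialysis is meant to match two proteins' buffers before their binding is measured. Yet concentrated oxyhaemoglobin, dialysed cold without a reducing agent, can emerge unable to bind its partner, probably damaged by reactive oxygen of its own making.

Similarly, the protein-trimming enzyme ACE2 loses its purification tag while sitting in insect cell medium, probably by cutting it off itself, so that good expression looks poor. In both cases, something reactive shares a long wait with its target, and the measurement includes whatever happened meanwhile.

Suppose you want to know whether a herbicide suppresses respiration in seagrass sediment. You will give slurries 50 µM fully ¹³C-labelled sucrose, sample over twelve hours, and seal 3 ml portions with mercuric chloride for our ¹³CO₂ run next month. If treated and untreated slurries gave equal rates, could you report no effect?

We would hesitate. Your month in the queue corresponds to the dialysis or culture, microbes are the reactive component, and leftover sucrose is their target. Unlike those proteins, your samples receive a poison, but even about 4 mM mercuric chloride sometimes fails to stop metabolism in this sediment. Survivors make ¹³CO₂ in storage, and inflated late samples could make an inhibited slurry look healthy.

Since the poison can't be assumed to work, please freeze 2 ml, unpoisoned, at −20 °C at every time point, including zero. Measure its remaining labelled sucrose by gas chromatography–mass spectrometry (GC–MS). A vial's excess ¹³C cannot legitimately exceed twelve times the labelled sucrose lost, so exclude and report any that overshoot by more than the combined measurement error. Small failures can pass, so compare the sucrose curves too before reporting no effect.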